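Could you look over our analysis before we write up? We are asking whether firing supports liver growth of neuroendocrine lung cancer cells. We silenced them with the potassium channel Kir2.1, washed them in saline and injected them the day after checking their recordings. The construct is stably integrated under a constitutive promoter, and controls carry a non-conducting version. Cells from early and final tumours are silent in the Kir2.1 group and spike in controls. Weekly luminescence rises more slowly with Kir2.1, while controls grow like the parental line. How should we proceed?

You can analyse this as a straightforward comparison of groups. My concern with cells silenced before injection is usually that a soluble blocker gets washed away, leaving adapted cells to rebound inside the mouse. Saline cannot remove an integrated channel, and your tumour recordings show that inhibition persisted. That concern does not apply.

Here is what I would do.

1. Measure photon flux over the same liver region at a consistent interval after luciferin, and plot each animal's trajectory.
2. Fit log flux against time, group and their interaction, accounting for repeated measurements from each mouse. The interaction estimates the difference in growth rate.
3. Report that difference with its confidence interval, treating the mouse as the experimental unit.
4. Check the imaging against final liver histology, scored blind.
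5. Present the recordings and parental comparison beside the curves.

If the difference holds, conclude that sustained electrical silencing reduces liver tumour growth in this line, supporting a role for firing. Because the channel was active from injection onward, final burden can reflect both seeding and outgrowth.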